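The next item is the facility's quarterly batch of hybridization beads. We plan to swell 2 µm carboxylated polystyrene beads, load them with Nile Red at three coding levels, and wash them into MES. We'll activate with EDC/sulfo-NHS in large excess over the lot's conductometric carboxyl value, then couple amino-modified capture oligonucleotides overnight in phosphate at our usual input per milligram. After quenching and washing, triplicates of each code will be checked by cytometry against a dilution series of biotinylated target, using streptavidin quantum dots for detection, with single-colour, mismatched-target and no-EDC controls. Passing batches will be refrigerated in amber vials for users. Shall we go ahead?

Nile Red is only physically trapped, so we should think about whether it stays put. Once the swelling solvent is washed out, the polystyrene becomes glassy again, and the dye greatly prefers it to MES or phosphate. Some surface dye may leave overnight, but we read the codes after all the coupling and washing, when any merging of levels would be visible. Transfer into the quantum dots' coating is conceivable, though probably slight during a short aqueous stain. Spillover of Nile Red's broad emission into the reporter channel is likelier, and our single-colour controls measure that.

Could swelling bury some carboxyls and make the conductometric value inaccurate? Possibly, but with activator in large excess we hardly depend on the exact figure. The sulfo-NHS esters keep the surface negatively charged, which limits clumping. In phosphate they will either react with the amino oligonucleotide or hydrolyse back to carboxyls, and our usual input already accommodates that competition. Phosphate would be more troublesome during EDC activation, which we are doing in MES.

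The oligonucleotide could also adsorb without coupling and later come off in a user's assay. That would give signal on the no-EDC beads, as would quantum dots sticking directly to the surface. The mismatched target tests sequence discrimination, and the dilution series on each code should reveal whether heavier dye loading has cost us sensitivity. Streptavidin dots could bridge beads, but we would see the clumps in scatter. In storage, cold aqueous buffer and amber vials leave little opportunity for leaching or bleaching.

The plausible failures are either unlikely under these conditions or would show up in checks we already run before release. We'll make the batch as planned.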